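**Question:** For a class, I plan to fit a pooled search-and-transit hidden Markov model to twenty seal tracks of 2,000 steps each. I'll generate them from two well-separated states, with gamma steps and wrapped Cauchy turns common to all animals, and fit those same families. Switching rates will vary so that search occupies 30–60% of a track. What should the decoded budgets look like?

**Best answer:** You're dictating the number of states, and a model given too few makes them absorb whatever was left out. With wild seals, loose searching around patches can be swallowed by transit, so animals that search widely seem to forage less.

That requires some movement for which the model has no state. Your generator makes exactly two kinds, identical across animals, so there is nothing extra to absorb.

Expect budgets close to the simulated ones, with occasional mislabelled steps, mostly near switches. Large differences between tracks will reflect real differences in search time. Fit the two states as planned, and have the class read the budgets at face value.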